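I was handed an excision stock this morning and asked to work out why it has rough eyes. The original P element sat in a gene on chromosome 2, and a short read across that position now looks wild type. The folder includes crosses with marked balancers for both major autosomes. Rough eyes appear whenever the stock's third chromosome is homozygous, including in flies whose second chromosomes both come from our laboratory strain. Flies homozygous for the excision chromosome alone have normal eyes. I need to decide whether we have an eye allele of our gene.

Lines like this are made when transposase removes the element and the cell mends the break, while the other chromosomes come along through the crosses. My short read reports only on the mended spot. I know that a few bases can be inserted or deleted 1–2 kb from an apparently perfect junction. If the eye defect followed the excision chromosome, I would therefore sequence the whole gene and a few kilobases of its surroundings against the parent before blaming anything else.

But the defect follows chromosome 3. It appears in flies that have no excision chromosome at all, and the excision chromosome alone does not produce it. No hidden change near the insertion site could give that inheritance, so more sequencing there would not explain these eyes.

I can take the ordinary reading, which is that this is an unrelated mutation. I will record the rough eye as a recessive third-chromosome trait, cite the crosses, and leave it off our list of alleles. If anyone wants to identify it, standard mapping on chromosome 3 is the next step.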